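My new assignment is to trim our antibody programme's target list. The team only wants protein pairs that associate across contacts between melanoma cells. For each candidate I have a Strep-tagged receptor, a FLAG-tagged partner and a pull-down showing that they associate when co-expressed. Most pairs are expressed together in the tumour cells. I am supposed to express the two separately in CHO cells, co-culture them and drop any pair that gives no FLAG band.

What would I be throwing away? In the tumour, a receptor usually has its partner beside it as well as opposite it. If it needs the first to engage the second, this screen would reject a good candidate on every run. The evidence is too sparse to say how many pairs behave that way, so I have to test before dropping any.

Each candidate therefore gets a second co-culture, with receptor plus HA-tagged partner on one side and FLAG-tagged partner on the other. I'll use cytoplasmic tags that spare binding motifs, check CHO for endogenous partner and keep expression comparable. After capturing the receptor, I'll divide FLAG by the receptor recovered. HA earns no credit, since it needn't have crossed a contact.

To pass, a pair must give more signal than it does with vector-only neighbours or with lysates pooled from separate dishes, and nothing when receptor is omitted. Passing in either co-culture keeps it listed, without proving direct binding or a role in tumours. Failing both earns the label "not detected here".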